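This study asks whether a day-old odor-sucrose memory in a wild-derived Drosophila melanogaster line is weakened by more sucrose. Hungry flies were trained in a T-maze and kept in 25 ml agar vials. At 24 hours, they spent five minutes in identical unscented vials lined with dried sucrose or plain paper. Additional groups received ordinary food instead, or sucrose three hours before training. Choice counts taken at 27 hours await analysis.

We will compare the groups directly. An unchanged score would be misleading if the sugar had been offered in maze tubes or with a novel odor, because either condition preserves an otherwise susceptible memory. These flies received it in unscented vials identical to their housing, so that concern does not apply and no repeat in another container is needed.

For every test, we will subtract the number choosing the unrewarded odor from the number choosing the rewarded odor and divide by the total. The mean of two reciprocally trained sets will be the unit of analysis.

After confirming that plain-paper controls score above zero, we will fit a one-way analysis of variance and compare each treatment with those controls using Dunnett's test. We will report differences with 95% confidence intervals.

A decline confined to post-training sucrose will be reported as reduced memory expression, without claiming erasure. Similar declines in the feeding controls would raise the possibility of satiety. A narrow interval around zero will indicate little effect in this line under these conditions, while a wide one will be inconclusive.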